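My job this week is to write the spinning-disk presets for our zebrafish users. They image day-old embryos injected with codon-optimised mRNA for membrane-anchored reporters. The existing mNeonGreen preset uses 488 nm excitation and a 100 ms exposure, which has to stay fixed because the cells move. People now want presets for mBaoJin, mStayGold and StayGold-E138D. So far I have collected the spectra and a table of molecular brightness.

I cannot scale these presets from the table. It describes purified protein, and changing microscopes does not change what an embryo accumulates. Even cautious scaling could supply half the necessary light.

I will draft unchanged power for mStayGold, which only matches mNeonGreen, double for the half-as-bright E138D, and an increase for mBaoJin. Their benefit is resistance to bleaching.

Those figures come from one confocal, so I will check ours using co-injected, identically tagged mScarlet3 mRNA. With settings fixed and backgrounds subtracted, B is the candidate's green/red divided by mNeonGreen's. Below saturation, each preset gets the existing power divided by B.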